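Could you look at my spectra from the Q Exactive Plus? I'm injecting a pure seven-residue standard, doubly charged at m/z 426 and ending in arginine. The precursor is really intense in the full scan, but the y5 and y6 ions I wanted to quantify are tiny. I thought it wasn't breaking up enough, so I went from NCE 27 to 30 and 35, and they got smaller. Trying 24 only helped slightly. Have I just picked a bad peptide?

Probably not. I can't see your spectra here, but the trend suggests that even NCE 24 is much too high. On this instrument, short, doubly charged peptides ending in arginine usually do best at a direct collision energy (CE) of 10 to 12, and NCE 24 is still about CE 18 at your m/z. They fragment very easily, and with excess energy y5 and y6 break again into smaller pieces. That would explain why 30 and 35 made things worse.

Switch from NCE to direct CE. The optimum varies by sequence, so start at 10, the minimum, and go up by 2 until the signal clearly falls, either by infusing the standard or in separate injections. You may see only a decline, in which case use 10. Compare absolute y5 and y6 intensities, since relative abundance can mislead, and avoid stepped energy, which mixes the settings in one spectrum. Check that the inclusion list says charge 2, because the instrument uses charge to set both the scan range and, with NCE, the actual energy.

Your existing NCE 27 spectrum offers a quick check. If little precursor remains at 426 and the signal is mostly small ions, such as immonium ions and the arginine y1 at m/z 175.119, over-fragmentation fits. If one other sequence ion dominates, the peptide may simply prefer that cleavage, particularly just before a proline. A strong y4 or y3 is fine for quantification if it is clean in your matrix.

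If the whole MS2 spectrum is weak, look at the CE 10 scan, where you should see plenty of intact precursor or large fragments. If you see neither, the ions are probably being lost during isolation. Check the exact target m/z, then compare a 1.6 to 2 m/z window with 4 m/z. A big jump, beyond what the extra isotopes add, suggests the quadrupole needs calibration or cleaning.

Once you have the best energy, enter it as CE for this peptide in the inclusion list, use the same value for any heavy version, and sum three or so clean fragments. Should none be strong enough, your intense precursor suits targeted SIM at 70,000 resolution, with MS2 for confirmation. I'd only change peptide if that also fails in real samples.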